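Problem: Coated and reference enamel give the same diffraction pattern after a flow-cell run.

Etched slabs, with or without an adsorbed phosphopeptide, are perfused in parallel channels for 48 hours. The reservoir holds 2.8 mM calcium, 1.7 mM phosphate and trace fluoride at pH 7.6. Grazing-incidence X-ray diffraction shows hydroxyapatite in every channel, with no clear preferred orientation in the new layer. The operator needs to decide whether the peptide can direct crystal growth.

The usual response is to reject the peptide and run another in the same fast-growing buffer, but that buffer can make good and bad coatings look alike. It is strongly supersaturated, so mineral probably forms spontaneously and collects in every channel. Fresh solution, trace fluoride and the aligned enamel underneath do not ensure oriented growth. Changing the medium and allowing enough time matter most.

1. Clean the system and refill it with artificial saliva, noting the composition. Keep the old buffer on a separate circuit for comparison.

2. Hold each medium without enamel at 37 °C for one replacement interval. Look for sediment and follow extinction at 405 nm, reading frequently at first. A rise suggests bulk precipitation, and a later fall can indicate crystallization. If the intended test medium precipitates, lower its calcium, phosphate or pH and repeat. Even a half-strength buffer may crystallize.

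3. Pilot with bare slabs and slabs carrying unmodified peptide. Prefer a medium that leaves little mineral on either.

4. Replace the reservoir daily and remove slabs at about three and six days. Surface repair takes days, even when conversion in solution takes minutes.

5. Inspect cross-sections by electron microscopy for aligned crystals continuous with the enamel. Hydroxyapatite peaks alone cannot establish repair, since random deposits produce them too.

6. Measure hardness by nanoindentation and compute recovery as (treated − etched)/(sound − etched). Zero means no recovery, and one means the hardness of sound enamel.

If all channels still contain disordered mineral, revisit the medium. If only coated slabs have a thin ordered layer, run longer.

These settings are starting points from narrow in vitro evidence, so verify them under your own flow conditions. Saliva may help through crystallization inhibitors as well as lower supersaturation. Gels, stabilized precursors or higher fluoride may permit ordered growth in concentrated media.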